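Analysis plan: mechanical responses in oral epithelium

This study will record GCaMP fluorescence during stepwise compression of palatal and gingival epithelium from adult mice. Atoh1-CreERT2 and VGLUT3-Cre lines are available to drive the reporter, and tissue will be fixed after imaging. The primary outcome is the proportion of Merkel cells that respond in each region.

Primary analyses will use VGLUT3-Cre, because Atoh1-CreERT2 can predominantly label non-Merkel oral cells that also respond to compression. Brightening within a labeled region will therefore not establish a Merkel response.

For each line and region, we will stain for GFP and keratin 8 and report double-positive cells divided by GFP-positive cells. We will analyze cells individually, retaining only clustered cells in gingiva.

Because evidence against the Atoh1 driver is limited, this staining will determine its eligibility. Its responders will be reported as labeled epithelial cells unless individually confirmed as keratin 8 positive.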